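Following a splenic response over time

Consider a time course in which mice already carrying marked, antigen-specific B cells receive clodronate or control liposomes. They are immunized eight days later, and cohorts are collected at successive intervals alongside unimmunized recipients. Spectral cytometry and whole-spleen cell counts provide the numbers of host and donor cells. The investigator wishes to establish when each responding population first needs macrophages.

Clodronate can deplete the entire B cell compartment well beyond dosing, making absolute counts suggest that every response failed. This finding is inconsistent across laboratories, so measure and present total B cells at every harvest.

Wherever totals fall, compare each donor subset as a percentage of that spleen's B cells, including plasmablasts. Proportional loss alone does not demonstrate macrophage dependence.

The correction requires comparable donor frequencies in unimmunized groups. When their donor counts match instead, use counts. When neither matches, divide by the corresponding mean unimmunized donor count.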